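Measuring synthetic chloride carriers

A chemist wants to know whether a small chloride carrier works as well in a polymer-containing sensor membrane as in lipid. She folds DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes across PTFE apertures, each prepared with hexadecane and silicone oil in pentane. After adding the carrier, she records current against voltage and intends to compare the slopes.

Each slope contains both transport and leakage, and a carrier gives no discrete steps to distinguish them. The leakage cannot be assumed equal here. DPhPC seals whether or not the pretreatment contains silicone oil, whereas the blend is reported to leak when it does. The carrier could thus appear more active in the blend than it is.

The remedy is to use hexadecane alone for both. Starting with equipment free of silicone, apply a drop of 4% v/v hexadecane in pentane and let it evaporate for two minutes. Add buffer and membrane solution (5 mg/mL in pentane), fold the membrane, and rest it for five to ten minutes. Verify thinning by capacitance. Then obtain the background from steady currents as G = [I(V) − I(0)]/V, seeking less than about 0.1 nS. Only then add carrier, and take the increase as transport.

The incompatibility is known only qualitatively, for one short copolymer in 150 mM NaCl. For other conditions, compare several carrier-free membranes of each composition with each oil.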